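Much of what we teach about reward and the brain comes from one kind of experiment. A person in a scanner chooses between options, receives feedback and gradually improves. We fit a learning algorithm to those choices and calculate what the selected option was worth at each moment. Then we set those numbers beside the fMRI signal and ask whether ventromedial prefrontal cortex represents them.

Call that correlation a value signal, and you may be mislabelling the feeling of being right. Confidence grows with chosen value, and this region tracks it too. So have people rate their confidence after every decision, before feedback. Standardise ratings and chosen values as z-scores within person and run, across conditions, and make them compete in one general linear model with orthogonalisation switched off. Compare the two coefficients in an independently defined region. You have evidence for value beyond confidence only if its effect remains. If it vanishes, value coding is unproven here, though still possible.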